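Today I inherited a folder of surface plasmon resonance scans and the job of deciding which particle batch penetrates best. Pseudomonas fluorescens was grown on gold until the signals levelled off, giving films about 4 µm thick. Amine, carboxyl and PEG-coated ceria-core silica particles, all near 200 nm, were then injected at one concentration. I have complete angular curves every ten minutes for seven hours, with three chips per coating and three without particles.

What I most need to extract is the reflectivity at the bottom of each dip. Particles reaching the lowest 300–400 nm scatter light and lift that minimum. They also push the angle up, but loosening of the film can outweigh this for roughly eight hours. All my angles could therefore be falling, even with a coating that works.

I will fit each dip locally for its minimum R and angle θ, leaving the intensity scale alone. From each I will subtract its value at injection, then the corresponding change on the untreated chips. The best batch will have the largest, fastest sustained ΔR, provided it exceeds variation between chips. On a plot of ΔR against Δθ, upward movement counts even if the trace heads left.

I will skip waveguide tracking, since that feature can fade away in films this thin.

The supporting evidence covers just one species and particle type, and restructuring could raise R too. I should get confocal stacks and run a 24–48 hour repeat to see whether θ eventually passes baseline.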